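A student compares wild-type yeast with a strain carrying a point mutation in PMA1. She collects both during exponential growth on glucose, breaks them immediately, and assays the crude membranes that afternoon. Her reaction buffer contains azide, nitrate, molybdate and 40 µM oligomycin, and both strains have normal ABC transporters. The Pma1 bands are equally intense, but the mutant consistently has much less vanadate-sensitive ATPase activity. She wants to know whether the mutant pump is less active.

Question 1. When would a low rate beside a strong band point to sample handling?

Answer. It would do so after glucose starvation, which removes around four fifths of Pma1 activity, or frozen storage, which removes around half even with glycerol. After both, whatever vanadate still inhibits may be entirely oligomycin-sensitive background.

Question 2. Does that explanation fit her experiment?

Answer. It does not. Her cells had glucose until harvest, and she measured the membranes on the day she made them, so there was no opportunity for either loss. Her buffer also suppresses the oligomycin-sensitive enzymes in every well, leaving no such background to subtract.

Question 3. How should she analyze and interpret the data?

Answer. She should take the ordinary difference between phosphate released without and with vanadate, then divide by milligrams of protein and minutes. She should report the mutant as a fraction of wild type, with the scatter among independent preparations. Since Pma1 abundance is similar, she can conclude that the mutant pump hydrolyzes ATP more slowly under these conditions.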